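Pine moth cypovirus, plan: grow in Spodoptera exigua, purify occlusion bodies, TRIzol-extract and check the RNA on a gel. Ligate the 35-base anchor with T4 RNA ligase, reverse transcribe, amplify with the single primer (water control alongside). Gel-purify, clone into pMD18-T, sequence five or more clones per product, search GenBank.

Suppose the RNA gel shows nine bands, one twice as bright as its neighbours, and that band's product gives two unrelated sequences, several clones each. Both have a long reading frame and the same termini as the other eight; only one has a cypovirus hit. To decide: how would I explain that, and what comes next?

Your brightness comparison is informative because stain signal follows RNA mass, and cypovirus segments are packaged in roughly equal numbers. Neighbouring bands are similar in length and went through the same extraction, so size and recovery are unlikely to explain a twofold difference. The observation also precedes PCR, so amplification bias cannot have caused it. Cypoviruses normally have ten segments, and nine bands with one at double intensity fit that number.

I would consider whether the unmatched sequence came from Spodoptera exigua or a second virus resident in the colony, since your water control cannot reveal either. To explain the gel, however, the contaminant would have to survive occlusion body purification, match a viral segment in size and abundance, and share its termini. A second cypovirus at that abundance should also contribute other bands. This is unlikely, and the missing GenBank hit counts for little because cypovirus proteins can be very divergent or unrepresented.

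The terminal match does need to lie inside the anchor, since every product acquires the same anchor sequence regardless of origin. Assuming you trimmed it as usual, the shared ends are strong evidence of a common genome. Several matching clones with a long reading frame also argue against a chance ligation or PCR artefact.

The best explanation is that two distinct genome segments of nearly equal length co-migrate, giving you all ten, with one encoding a protein that has no recognisable database relative. Next, finish both sequences and compare their lengths, then try resolving the doublet on a longer polyacrylamide run. Northern blots with a probe for each sequence should place both in that band, with no signal from uninfected larvae. Number the segments by length, and try translated and profile searches on the unmatched one, leaving its function unassigned for now.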